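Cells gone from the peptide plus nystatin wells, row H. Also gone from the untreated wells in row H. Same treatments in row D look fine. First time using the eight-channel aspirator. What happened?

Most likely the aspirator stripped them off. Losing the untreated wells too, while row D survived, points to position and largely clears the peptide and nystatin. If you worked column by column, the same channel visited every H well, and a slight tilt or a lower tip would let it scrape the bottom.

Look at the plate under the microscope before discarding it:

- Scratches or bare patches with a surviving rim suggest scraping or suction. Reseat the tips, hold the head level and turn the vacuum down.
- Shrivelled remnants suggest drying, especially if H was refilled last. Empty only a few columns at a time and refill immediately.
- Sparse cells in row A and the outer columns too suggest evaporation. Fill the perimeter with PBS and use the inner wells.

If you didn't see cells in H beforehand, a loose tip at seeding is also possible.

Before repeating, wash a spare plate of untreated cells, checking them before and after. Do half normally and half with the head turned around. If the damage moves from H to A, that channel is responsible. Otherwise, check your angle.

For the real run, tilt the plate, slide the tips down the walls and leave 10 to 20 µL behind. If cells still lift, use a manual multichannel pipette.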